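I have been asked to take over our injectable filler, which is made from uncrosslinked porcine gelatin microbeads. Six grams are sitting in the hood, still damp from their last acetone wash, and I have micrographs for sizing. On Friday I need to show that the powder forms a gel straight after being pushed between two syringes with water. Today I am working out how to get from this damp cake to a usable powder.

My instinct is to use the high-vacuum line, since it needs no heat. However, high vacuum slows wetting even at room temperature. Beads stick under shear only once their surfaces are hydrated, so I would probably waste many of my strokes.

I will instead spread them thinly, with ventilation, for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their mass is steady, I will seal them without any final pumping.

Weighing cannot tell me how they wet, so I also want to see a 20 µL water droplet vanish in about a second. Then I will mix 400 mg with 1.6 mL of water at 25 °C, excluding air, for 100 cycles at one per second. I will read the storage modulus immediately on parallel plates at 25 °C, 1 Hz and 0.5% strain.

Any portion that does see vacuum gets an hour in water before mixing. This advice rests on one type of gelatin, so I will check ours before Friday.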